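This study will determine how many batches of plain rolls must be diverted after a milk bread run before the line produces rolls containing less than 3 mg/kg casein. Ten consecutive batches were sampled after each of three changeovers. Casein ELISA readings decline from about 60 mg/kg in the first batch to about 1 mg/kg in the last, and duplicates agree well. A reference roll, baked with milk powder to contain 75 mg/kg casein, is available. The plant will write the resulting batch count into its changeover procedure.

A hasty analysis would divert too few batches. Correcting everything with the 75 mg/kg roll assumes constant recovery, yet recovery from baked food can fall at trace levels. Late batches could contain about twice the calculated amount, making the line appear to clear early. Good duplicates would not expose this. That rough size comes from limited evidence on egg in cookies, so we will measure the relationship for casein in our rolls.

1. We will bake a blank and references at about 1.5, 3, 6 and 15 mg/kg, dispersing a diluted milk powder premix into the dough. These matter most, because the batch count is decided near 3 mg/kg. The existing reference and an added 40 mg/kg level will cover earlier batches.
2. True concentrations will be calculated as casein added divided by the mass of the baked rolls.
3. Each reference will be extracted several times alongside the samples. Recovery will be mean reading divided by true concentration, and a common factor will be used only where it is demonstrably flat.
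4. Elsewhere, a reading y will be converted as c1 + (y − y1)(c2 − c1)/(y2 − y1), where y1 and y2 are the bracketing reference readings and c1 and c2 their true contents. Readings outside the references will be reported as below or above that range, without extrapolation.
5. An independently prepared 3 mg/kg roll will check the curve. A batch will count as clear only if it reads below this roll by more than the measurement uncertainty.
6. For each changeover, we will identify the first batch from which all subsequent batches are clear, and recommend the largest number of preceding batches across the three runs. If batch ten is not clear, sampling will be extended.

No batch count will be issued before the low references have been measured.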